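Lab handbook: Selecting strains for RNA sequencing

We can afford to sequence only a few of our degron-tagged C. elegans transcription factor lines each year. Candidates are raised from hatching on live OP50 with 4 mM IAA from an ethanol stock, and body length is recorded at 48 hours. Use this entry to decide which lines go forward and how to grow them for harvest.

1. Before dropping any line, measure its growth on both IAA and K-NAA, the water-soluble potassium salt of naphthaleneacetic acid (NAA). Include untagged worms and solvent controls. The auxins can give different phenotypes, and neither is reliably stronger, so one alone may misrank candidates.

2. Compare identically seeded plain, ethanol-only and auxin plates before adding worms. IAA at 4 mM can thin the lawn, and sequencing would then capture hunger along with protein loss.

3. Do not substitute NAA in ethanol, because it also tends to support poorer lawns than K-NAA. The evidence is limited, so rely on your step 2 check.

4. Begin at 1 mM, increasing only if depletion is inadequate. For K-NAA, add 4 mL of 250 mM aqueous stock per liter of agar at about 50°C.

5. Match control ethanol, since solvent can also alter expression. Its final percentage is stock ethanol percentage × final auxin concentration ÷ stock auxin concentration.

6. Harvest only once depletion is confirmed and food is comparable. If necessary, supply equal amounts of concentrated bacteria.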